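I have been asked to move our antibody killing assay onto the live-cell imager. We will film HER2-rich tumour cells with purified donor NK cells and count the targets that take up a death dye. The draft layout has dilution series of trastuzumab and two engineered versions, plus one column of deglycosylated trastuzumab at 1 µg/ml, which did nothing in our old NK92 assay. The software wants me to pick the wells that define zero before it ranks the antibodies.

Whatever I pick comes off every well, so it must represent killing without antibody help. The NK92 result cannot promise that. Donor NK cells can respond at doses tens to hundreds of times lower, exposing activity the line never showed. With them, deglycosylated trastuzumab can act like an antibody about 200 times weaker, giving around two fifths of the parent's killing at the very dose in that column. Using it as zero would flatten my plateaus and push low doses negative. Counting deaths by camera changes none of this.

I will define zero with NK cells and targets alone, matched for donor and time point. The deglycosylated material gets the same series as the others, tenfold from 0.0001 to 1,000 ng/ml. At three hours, I will subtract the antibody-free percentage of dead targets and fit four-parameter logistic curves. If the control is still rising, I will give its top-dose effect and its dose shift at equal killing.

Those rough sizes may differ on the imager. Should the control rise, I will check its purity and try blocking CD16.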